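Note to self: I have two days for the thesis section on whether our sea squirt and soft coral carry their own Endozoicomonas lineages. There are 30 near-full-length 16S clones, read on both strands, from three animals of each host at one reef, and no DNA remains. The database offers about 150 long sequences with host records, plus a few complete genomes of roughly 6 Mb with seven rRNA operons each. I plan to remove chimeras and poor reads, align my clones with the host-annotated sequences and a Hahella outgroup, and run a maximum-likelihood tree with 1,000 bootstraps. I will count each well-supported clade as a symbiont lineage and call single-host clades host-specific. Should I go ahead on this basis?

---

What ends up in the thesis is a count of lineages, so let's see what makes that count rise by one. A bacterium carries a 16S copy, PCR picks it up, it becomes a clone, and it groups with others strongly enough to earn bootstrap support. Can we get an extra clade without an extra bacterium?

Chimeras could do it, but you are removing them. Reading both strands handles most sequencing mistakes, and polymerase errors should mostly lengthen individual tips without creating shared, supported branches. A poorly placed root could disturb the deep relationships, but Hahella is a sensible outgroup and your claim concerns the shallow groups.

The seven operons are harder to dismiss. Each clone samples one gene copy, and copies within a genome need not be identical. If they differ at several shared positions, one symbiont could yield two or three well-supported clades. Bootstrapping would endorse them because the sequence differences are real. All those clades would also come from the same host, so one association could be reported as several host-specific lineages. I don't know that your symbionts have such divergent copies, but the complete genomes let us gauge the risk in an afternoon.

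Extract every 16S copy from each genome, label it by genome and add it to the same alignment. If each genome's copies cluster tightly, and your clades are much further apart, the count is reasonably safe. If copies scatter across supported clades, merge clone groups separated by comparable distances or call them unresolved sequence types. A few genomes offer only a rough yardstick, but it needs no DNA.

Then there is the word specific. With about five clones per animal, a type making up a tenth of the other host's sequences would be missed in fifteen clones roughly one time in five. Absence there is weak evidence.

So go ahead with the tree, but count lineages only where divergence exceeds the within-genome spread, and describe single-host groups as detected only in that host at this reef.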